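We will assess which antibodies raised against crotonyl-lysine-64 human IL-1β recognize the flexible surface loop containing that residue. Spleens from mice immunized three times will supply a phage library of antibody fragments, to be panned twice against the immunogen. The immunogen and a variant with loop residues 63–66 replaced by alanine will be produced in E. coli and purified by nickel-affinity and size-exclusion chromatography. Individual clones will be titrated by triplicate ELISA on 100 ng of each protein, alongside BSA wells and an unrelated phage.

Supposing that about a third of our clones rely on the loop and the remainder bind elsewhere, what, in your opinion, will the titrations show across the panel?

The comparison begins with two proteins that should differ only at the loop. The main concern is that four consecutive alanines could disturb the whole fold, weakening antibodies directed elsewhere. That would require much of the variant to be misfolded. IL-1β, however, is held together by its β-trefoil core, and substitutions in a flexible, exposed loop are usually tolerated. Size-exclusion chromatography also leaves aggregates behind, and matching monomer elution would support an intact fold. A local change is much more likely than a general loss of epitopes.

The crotonyl group follows a different path in each preparation. It is installed in the immunogen, where intact mass can confirm that it survived bacterial expression, but it disappears from the variant along with residue 64. Lost binding can therefore reflect dependence on the modification, the adjacent side chains or both. All of these count as loop recognition, so the intended classification holds.

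Panning against the immunogen retains both loop binders and other binders, although two rounds can shift their proportions. Since the supposed third describes the clones being tested, that shift is already included. On the plate, equal masses of nearly identical proteins should coat similarly. Differences in phage display and affinity will move curves between clones, but each clone is compared with itself on the two antigens. Dense coating and saturation could conceal a partial loss at the highest phage concentrations, which the dilution series should reveal.

The panel should therefore split into two main groups. About a third of the clones will titrate well on the immunogen but give strongly right-shifted or near-background curves on the alanine variant. The remaining two thirds will give nearly overlapping curves on both proteins. A few clones whose footprints only touch the loop may show intermediate shifts, while BSA wells and the unrelated phage should remain near background.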